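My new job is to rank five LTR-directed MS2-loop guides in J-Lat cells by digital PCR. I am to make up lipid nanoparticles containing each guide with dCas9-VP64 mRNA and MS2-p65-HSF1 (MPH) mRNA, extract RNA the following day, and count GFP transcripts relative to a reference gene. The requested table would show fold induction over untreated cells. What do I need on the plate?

Counting transcripts precisely won't tell me what induced them. Surplus MPH can drive this reporter without any targeting guide, so fold induction over untreated cells could flatter a dud.

For each microgram of guide, I'll use 800 ng of dCas9-VP64 mRNA and 6.25 ng of MPH mRNA. I also need a scrambled MS2-loop guide, packaged and dosed identically. If its normalized GFP count exceeds the untreated count, I'll try cutting MPH before anything else. My table will rank the five by how far they exceed the scrambled sample.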